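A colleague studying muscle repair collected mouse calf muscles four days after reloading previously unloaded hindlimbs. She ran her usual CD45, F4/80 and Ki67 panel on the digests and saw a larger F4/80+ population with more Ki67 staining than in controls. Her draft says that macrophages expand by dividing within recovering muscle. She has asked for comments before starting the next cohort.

Split the F4/80+ gate before assigning its Ki67 to any cell type. After dropping eosinophils and monocytes, call CD64+MerTK+ cells macrophages, and search the remainder for CD11c+MHCII+ dendritic cells. Add CD11b and CD209a for the monocyte-derived subset, checking that these markers resolve well in muscle.

The reason is that monocyte-derived dendritic cells can express F4/80 too. A rapidly cycling minority could lift the gate's Ki67 while macrophages accumulate through recruitment. Transcript data suggest this in cold-exposed brown fat, but that evidence is narrow, and macrophages do divide in other settings. Her interpretation could be right and needs its own test.

In the next cohort, she should obtain counts per muscle and cycling fractions for each subset in both groups. Multiplying count by fraction shows how many cycling cells each supplies. She should then back-gate the Ki67+ events and confirm with a two-hour EdU pulse. If labelling rises in macrophages once dendritic cells are removed, she can claim macrophage proliferation. Meanwhile, both her counts and her Ki67 plots should read "F4/80+ myeloid cells".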